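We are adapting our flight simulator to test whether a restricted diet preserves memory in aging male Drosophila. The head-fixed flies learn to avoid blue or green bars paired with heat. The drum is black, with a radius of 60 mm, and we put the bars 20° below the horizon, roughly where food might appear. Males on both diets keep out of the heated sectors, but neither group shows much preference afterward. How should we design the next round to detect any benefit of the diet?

The usual first move is to add more flies, on the reasoning that good heat avoidance proves the assay works. However, low bars on black can support avoidance and discrimination while producing essentially no memory. A larger sample could simply measure that floor more precisely on both diets.

Reposition the bars with their centers 20° above the horizon. For bars 20° tall, put the lower edge at 60 × tan(10°), or 10.6 mm above the eye, and the upper edge at 60 × tan(30°), or 34.6 mm. Check with an eyepiece scale that each head is level in the clamp's working orientation. Tipping heads down is an incomplete substitute, because images at the sides barely move.

This recommendation rests on young females of a single strain, so verify it for your males. Assign separate control-diet flies to elevations from −20° through +30°, spaced by 10°. Select on unheated test performance, (safe time − punished time)/total time, comparing groups by Kruskal-Wallis. Once a new batch confirms memory at that position, use it for both diets, with young flies as a positive control.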